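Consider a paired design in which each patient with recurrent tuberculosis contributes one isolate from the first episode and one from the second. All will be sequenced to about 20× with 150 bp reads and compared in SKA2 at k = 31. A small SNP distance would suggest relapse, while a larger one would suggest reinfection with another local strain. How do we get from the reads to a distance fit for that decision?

A read of length L contains L−k+1 k-mers, so depth D yields mean k-mer coverage of at most D(L−k+1)/L, here 16. Quality filtering lowers this, and individual counts scatter around the mean. Detecting a SNP requires its split k-mer to reach the minimum count in both isolates. At the default of 5, many fail, so reinfection can resemble relapse. Requiring only 3 lifts recall from about a third to about 90% for simulated reads. Therefore run `ska cov` on the shallowest isolates, choose a lower cutoff from their counts, and build every pair with that `--min-count`.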